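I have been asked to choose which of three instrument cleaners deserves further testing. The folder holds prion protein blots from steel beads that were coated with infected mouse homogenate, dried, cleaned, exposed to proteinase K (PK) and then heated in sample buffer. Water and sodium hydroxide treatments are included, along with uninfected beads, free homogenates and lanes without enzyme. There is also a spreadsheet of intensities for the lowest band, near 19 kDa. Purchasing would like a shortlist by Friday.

My shortlist depends on what I count as residue, and this spreadsheet counts only trimmed protein. When PK acts on prion protein dried onto steel, the survivors can stay at 25–35 kDa and merely weaken. A useless cleaner could therefore score zero at 19 kDa. I need to go back to the images.

First I will check that infected and uninfected beads both give good signal without PK. With PK, the uninfected beads and uninfected homogenate must clear, the infected homogenate must shift down, and the water-treated infected beads must keep some signal. If uninfected beads keep any, I will request a PK titration before ranking anything.

Then I will read each cleaner's lane across both the full-length and truncated regions, counting surviving bands in either as contamination. I will favor products that resemble sodium hydroxide over those that resemble water.

The unshifted pattern has only limited, qualitative support, so our water lane must show me how this system behaves. Shortlisted products should go on to a seeding assay, and any claim of lost infectivity will need a bioassay.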